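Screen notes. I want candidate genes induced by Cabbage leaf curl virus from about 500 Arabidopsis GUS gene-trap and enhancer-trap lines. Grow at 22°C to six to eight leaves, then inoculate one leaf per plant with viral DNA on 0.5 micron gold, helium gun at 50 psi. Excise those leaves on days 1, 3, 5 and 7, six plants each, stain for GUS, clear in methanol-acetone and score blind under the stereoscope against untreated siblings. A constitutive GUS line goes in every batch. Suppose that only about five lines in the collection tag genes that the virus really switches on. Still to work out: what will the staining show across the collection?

Your inoculated leaves receive a helium blast, gold particles and foreign DNA as well as virus, while the untreated siblings receive none of these. Wound-responsive insertions will therefore score as induced, and you are staining the very leaf that was hit.

To rival five true lines, only 1% of the collection needs to respond to bombardment. Wounding induces several percent of Arabidopsis genes, so even allowing for silent traps, I would roughly expect ten to a few dozen such lines. Six plants and blind scoring will simply confirm them. Timing helps only partly, because wound responses peak early but GUS is stable for days and healing continues. Location also helps little, since infection begins at the impact sites.

Most lines will be blank or stain alike in both groups, but the apparently induced ones will probably be mostly wound responders, blue around the impacts from day 1 or 3, with your five or so real lines mixed among them. Add siblings bombarded with gold carrying nonviral plasmid DNA, harvested on the same days, at least when retesting every positive. Keep lines that stain more with virus than with this mock, and look for supporting induction in unbombarded, systemically infected leaves.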